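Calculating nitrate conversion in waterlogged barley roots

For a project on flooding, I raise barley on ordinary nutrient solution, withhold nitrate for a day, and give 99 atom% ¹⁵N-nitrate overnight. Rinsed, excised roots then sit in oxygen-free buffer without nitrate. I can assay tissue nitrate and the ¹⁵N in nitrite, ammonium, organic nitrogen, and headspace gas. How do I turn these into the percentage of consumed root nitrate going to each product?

The number that matters most is the share of root nitrate carrying ¹⁵N when the roots enter the buffer. Call it f. Vacuoles can retain nitrate from the original nutrient solution, so f may be far below the 0.99 on your bottle. Your tissue assay sees old and new nitrate alike, whereas the isotope assays trace only the new. At f = 0.5, comparing them directly would hide half of every product.

Harvest three or more replicates from each batch after rinsing, just as incubation starts. Freeze and thaw them repeatedly to extract the nitrate, and correct for any in the water clinging to the roots.

Assay total nitrate and ¹⁵N-nitrate on those same extracts. For the isotope assay, first clear out any nitrite. Use cadmium to turn nitrate into nitrite, then sulfamic acid to turn that into N₂ for isotope ratio mass spectrometry. Dividing ¹⁵N-nitrate by total nitrate gives f.

Now apply this to each product, including what escapes into the buffer:

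Percent yield = 100 × excess ¹⁵N gained / (f × total tissue nitrate consumed).

For N₂, the labeled amount is excess ²⁹N₂ + 2 × excess ³⁰N₂. Include the uncertainty of f in your error bars, and total the corrected yields before blaming leakage or an unknown pathway. Root bacteria may really divert some nitrate, so keep measuring nitrite and gas directly.

The formula assumes that f holds steady. Confirm that there is no nitrate uptake from the buffer, that products rise while tissue nitrate falls, and that recovery stays at or below 100% within error. This approach rests on limited work with algae, and root compartments may label unevenly, so check f again at later harvests.

For runs already finished, assay frozen starting roots. Without those, label your tracer-based yields as minimum values, tabulate them for several plausible fractions, and treat unlabeled product as the first explanation for a deficit.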